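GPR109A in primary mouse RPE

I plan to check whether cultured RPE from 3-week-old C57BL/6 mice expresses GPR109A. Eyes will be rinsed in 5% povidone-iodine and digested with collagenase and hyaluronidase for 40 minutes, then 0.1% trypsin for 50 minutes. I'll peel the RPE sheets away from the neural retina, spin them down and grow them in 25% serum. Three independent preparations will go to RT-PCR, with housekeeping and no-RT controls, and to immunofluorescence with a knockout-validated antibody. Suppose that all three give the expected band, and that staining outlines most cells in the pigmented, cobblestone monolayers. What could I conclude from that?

The two readouts have very different sensitivities to stray cells. Endpoint RT-PCR can saturate from a small amount of template, so a contaminating population of roughly 1%, particularly macrophages or microglia, could supply a band. Immunofluorescence assigns the signal to individual cells, and a minority that small cannot outline most of a monolayer.

Carry-over from the neural retina is worth weighing because a mouse retina contains several million cells, against roughly fifty thousand RPE cells, so even a small fragment adds many. Most are neurons, however, which do not divide and survive poorly under these conditions. Müller glia make up only a few percent of the retina, although they can proliferate in 25% serum. To change the conclusion, they would have to become the majority while also forming pigmented cobblestone sheets. They normally grow as elongated or spread, unpigmented cells, and taking up some released melanin would not give them an epithelial arrangement. Such a takeover in all three preparations is very unlikely given the stated appearance.

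The 90 minutes of enzyme treatment could strip surface receptors, but growth to a monolayer takes days, leaving ample time for replacement, and any lasting damage would reduce the signal. Genomic DNA could reproduce the band because the coding region lacks introns, but clean no-RT reactions would exclude this, and the knockout-validated antibody provides independent evidence.

With the controls behaving as intended, the supported conclusion is that primary RPE cultured from these mice expresses GPR109A mRNA and protein, with protein in most cells and a distribution consistent with the plasma membrane. The result applies to cells grown under these conditions. Receptor function, apical versus basal polarity and expression levels in the intact eye would each need their own measurement.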